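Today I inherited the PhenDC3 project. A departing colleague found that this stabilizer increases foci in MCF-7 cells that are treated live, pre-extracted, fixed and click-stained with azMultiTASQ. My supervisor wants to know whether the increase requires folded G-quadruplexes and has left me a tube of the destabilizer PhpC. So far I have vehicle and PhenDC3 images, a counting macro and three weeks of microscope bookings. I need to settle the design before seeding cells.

I should include PhpC-only cells in every run and ask whether PhenDC3 adds less on top of them than it adds on top of vehicle. My instinct says that a destabilizer removes foci, but with this staining it can do the reverse. Nuclear counts might climb by half, and cytoplasmic counts might more than quadruple. Simply setting the double treatment against PhenDC3 would mix that climb with the suppression I am after.

That makes four dishes, which I will call V for vehicle, L for PhenDC3, P for PhpC and PL for both. The old images cannot stand in for V and L, because I need all four from the same run.

Dose comes next. Pyridostatin would start at 2 µM, but I must titrate PhenDC3 myself to the smallest subtoxic amount that works reliably. As PhpC binds weakly, it gets a one-hour head start at 20 µM, followed by four hours with the ligand present. Then I pre-extract, fix, incubate for an hour with 20 µM probe and attach the dye.

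The macro must separate nucleus from cytoplasm, skip nucleoli and keep its thresholds unchanged throughout a run. If it loses the edges of vehicle cells, I will outline cells manually.

Each run's means give me R = (PL/P)/(L/V), and I will test whether log R is below zero across runs, once I am satisfied that L/V is well above one. Could I still fool myself? A big P lowers the ratio automatically, so PL − P has to be smaller than L − V as well. Packed spots could impose a ceiling, so I will inspect the densest cells. An unimpressive p-value for PL versus P will not be enough.

Little evidence underlies these expectations, and PhpC can decrease signal in other protocols, so P/V gets its own plot. Afterwards I will repeat the layout with γH2AX, allowing for a higher ligand dose.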